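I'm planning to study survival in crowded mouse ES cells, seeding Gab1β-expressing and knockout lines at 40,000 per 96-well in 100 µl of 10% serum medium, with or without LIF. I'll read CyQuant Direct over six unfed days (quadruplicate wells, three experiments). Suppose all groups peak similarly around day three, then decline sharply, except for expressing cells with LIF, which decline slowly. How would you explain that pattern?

I'd read that as Gab1β and LIF working together to keep cells alive once the culture runs down, with neither being enough alone.

Start with the conditions. Forty thousand ES cells in 100 µl will become very crowded within a few days, and without feeding they will deplete nutrients and acidify the medium. CyQuant Direct reports DNA in cells with intact membranes, so a falling signal means a net loss of live cells. Since all four groups reach a similar peak at a similar time, the protected group hasn't simply grown more slowly and postponed the crisis. The difference appears in how well it endures afterwards.

I do wonder about differentiation, because cells without LIF will begin leaving the pluripotent state over those days. Could that be what kills them? If it were driving the pattern, I'd expect the decline to follow LIF withdrawal, with both LIF-treated lines holding up. But the knockout crashes on the same schedule with LIF present, and taking LIF away makes it no worse. The crowded, spent culture is evidently enough to cause the collapse, and serum itself supports differentiating cells quite well. Also, the comparison that establishes a role for Gab1β is between two lines that both have LIF. So I don't need withdrawal-induced differentiation to explain the deaths, and it wouldn't account for that difference between the lines.

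Mechanistically, Gab1 proteins are adaptors that can couple receptors, including the gp130 complex used by LIF, to PI3K–Akt and SHP2–ERK signalling. It would make sense for Gab1β to help turn LIF stimulation into a survival response when other support is running out, though these curves don't identify the pathway.

I'd express each group's day four to six signal relative to its own peak and test the genotype-by-LIF interaction across the three experiments. The pattern supports a LIF-dependent survival advantage from Gab1β in exhausted cultures.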